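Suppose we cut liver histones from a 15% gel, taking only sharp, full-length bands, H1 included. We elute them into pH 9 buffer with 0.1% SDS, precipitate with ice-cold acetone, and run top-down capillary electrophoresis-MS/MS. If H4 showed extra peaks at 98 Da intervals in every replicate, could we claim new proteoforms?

Degradation during extraction is the obvious worry, but we selected full-length bands. More troubling is that a step trusted only to collect molecules could also alter them. Such steps create relatives of the original, inflating diversity at its expense. PCR of unspliced plant bZIP60 sequence, for instance, reproducibly yields a little product of the spliced size, probably because a hairpin is miscopied.

Here the suspect step is precipitation, where base probably condenses acetone into products that attach to protein. True H4 would read low, and replicates would faithfully repeat the false forms. We could claim nothing new.

Acetone precipitation of these eluates can produce +98 Da satellites and also leave H1 undetectable, and neither ice nor haste reliably helps. Repeat the work with trichloroacetic acid (TCA), which retains H1. Add 33 µL of 100% (w/v) TCA per 100 µL of eluate, chill for 30 minutes and spin. Use cold acetone only to wash the acidified pellet twice, and dry it before redissolving. A histone standard processed alongside should keep its H1 and gain no satellites.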